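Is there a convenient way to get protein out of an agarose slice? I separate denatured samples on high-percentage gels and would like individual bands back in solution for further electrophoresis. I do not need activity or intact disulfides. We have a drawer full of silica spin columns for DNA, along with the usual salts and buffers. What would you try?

Most people follow the DNA kit instructions, which give little protein back even when hardly any runs through. It apparently sticks to the membrane and stays there, possibly as aggregates formed by oxidation during melting.

The key change is to include about 1% fresh β-mercaptoethanol or DTT before you apply heat. Saving it for the eluent is too late.

Mix one volume of gel with ten of 7.5 M NaI and four of 3.75 M NaCl. The resulting 5 M iodide and 1 M chloride bind protein better than guanidine buffers do. Keep the final agarose at or below 0.8%. Add your thiol, and lower the pH to slightly below 5 for a modest gain with small proteins. Stop heating once the slice disappears, and spin the liquid through in batches. Wash with absolute ethanol, since 70% ethanol removes protein. Release it with 0.1% SDS in 20 mM Tris at pH 8, because plain water will fail.

The evidence is limited, so check a known load with and without thiol by SDS-PAGE. Ordinary polyacrylamide will not dissolve this way.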